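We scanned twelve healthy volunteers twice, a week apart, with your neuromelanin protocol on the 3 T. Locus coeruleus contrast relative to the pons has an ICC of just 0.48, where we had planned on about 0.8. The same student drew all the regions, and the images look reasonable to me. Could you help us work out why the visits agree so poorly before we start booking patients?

I'd suspect region placement first, because the locus coeruleus is only about 2 mm across. Have the student redraw the first visits blind. If those readings disagree, use an automated search for the brightest few contiguous voxels within a template mask, with a large, fixed pontine reference.

If they agree, coregister the visits and look for slice shifts or motion. Set slices perpendicular to the fourth ventricle floor, pad the head firmly, and save repeats separately for realignment before averaging.

Also calculate the within-subject SD, since similar healthy volunteers can give a low ICC despite good precision, and twelve leaves a confidence interval of roughly zero to 0.8. If that SD is well below your expected patient difference, start booking. Otherwise, retest with these changes and average two acquisitions per visit.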